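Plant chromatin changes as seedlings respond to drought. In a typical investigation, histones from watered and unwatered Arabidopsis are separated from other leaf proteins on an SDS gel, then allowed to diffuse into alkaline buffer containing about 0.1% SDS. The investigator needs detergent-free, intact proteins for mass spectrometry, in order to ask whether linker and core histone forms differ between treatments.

The appropriate precipitant is trichloroacetic acid (TCA), which recovers H1 along with the core histones in a redissolvable pellet. Acetone, although standard for SDS removal, can make H1 undetectable in such samples. It can also divide a protein's signal among peaks 98 Da apart, probably through base-promoted formation of reactive condensation products. Neither low temperature nor brief exposure offers dependable protection.

Add one-third volume of 100% (w/v) TCA to reach about 25%. Mix, hold on ice for 30 minutes, and centrifuge for 10 minutes at 10,000 × g and 4 °C. Reserve ice-cold acetone for two short washes of the acidic pellet. Dry the pellet in air, dissolve it in water, and dry it under vacuum. Basic sample buffer may be added once all acetone is gone.

Because validation is sparse, carry a five-histone standard through the procedure and inspect its gel bands and spectra before and after. TCA favors H1 over the small H4, so linker-to-core ratios require each family's amount to be divided by its fractional recovery.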